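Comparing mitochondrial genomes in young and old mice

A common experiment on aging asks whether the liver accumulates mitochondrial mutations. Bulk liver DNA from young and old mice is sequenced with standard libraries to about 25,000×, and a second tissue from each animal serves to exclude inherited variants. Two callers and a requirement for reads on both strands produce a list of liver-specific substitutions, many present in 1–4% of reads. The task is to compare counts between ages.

Real mitochondrial mutations in mammals are mostly transitions with a marked strand bias, whereas technical errors need not follow that pattern. The spectrum can thus expose false calls that survive great depth, caller agreement, strand filters and a control tissue. Counting everything could blur an age effect or create one.

Pool the filtered calls above 5% in liver and below 1% in the control as a standard. Display them by strand and flanking bases, separating the control region. Prepare matching displays for 1–2%, 2–3% and 3–5%, and inspect them for lost asymmetry and added transversions, notably T>G.

If the suspect class has frequency p in a bin and r in the standard, (p − r)/(1 − r) approximates the minimum artifact share. The calculation assumes that genuine mutations look alike at all levels.

Compare ages above 5% unless each lower bin included resembles the standard. This default is borrowed from limited human tumor data, and normal liver may supply too few high-level calls for a useful standard. In that event, the lower calls remain unresolved until a subset is tested in independent, error-corrected libraries.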